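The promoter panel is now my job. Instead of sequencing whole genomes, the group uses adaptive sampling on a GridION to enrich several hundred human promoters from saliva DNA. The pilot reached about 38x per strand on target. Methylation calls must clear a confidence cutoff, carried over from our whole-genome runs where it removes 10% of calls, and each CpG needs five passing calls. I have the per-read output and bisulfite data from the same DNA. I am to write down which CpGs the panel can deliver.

A quick specification based on 38x would promise nearly every CpG, and could be wrong for something like a tenth of island positions. Adaptive sampling changes which molecules get read, but the caller still has to interpret the same signals. If it is unsure about a site in almost every read, enrichment mostly supplies more calls to reject.

Without the pilot I would pencil in 10% island loss on top of coverage gaps. That is a loosely supported figure that may not transfer to our model, so I will measure it.

First, I will keep the genome-wide cutoff fixed across all targets and record total calls N and passing calls V at each CpG, by strand, as the panel will report them.

Next comes the count that matters most. In each context, filter dropout is the number of sites with N ≥ 5 and V < 5 over all sites in that context. Sites with N < 5 get their own column. I need rows for islands, GC-content bins, and promoters on either side of an observed-to-expected CpG ratio of 0.6. Any power claim will use the on-target distribution of V. I would accept random thinning only if failures per site looked binomial.

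Then I will mark survivors with (N − V)/N above 0.10 and recompute promoter summaries without them. Plenty will be marked by chance, but as a group they may be less accurate.

I will check lost, marked and unmarked sites against bisulfite separately, because looking only at shared sites would hide the gaps. Losses seem to lean toward unmethylated CpGs, which could make our promoters look too methylated.

If important targets suffer, I will try a gentler cutoff or another caller and repeat that check. I cannot assume that removing the filter altogether preserves accuracy.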